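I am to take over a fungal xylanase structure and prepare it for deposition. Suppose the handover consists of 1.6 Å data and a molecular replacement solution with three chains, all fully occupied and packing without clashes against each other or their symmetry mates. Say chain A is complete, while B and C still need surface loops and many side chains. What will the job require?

Diffraction data give the density averaged over all the unit cells, so molecules that occupy the same space in different cells appear on top of one another. That becomes a building problem when a whole chain has one-third occupancy and overlaps its symmetry mate. With data this good and an ordered copy, I would then build in a temporary tripled cell, letting REFMAC5 separate the densities by filling unmeasured reflections from the model, and collapse it afterwards.

Here, though, all three chains are fully occupied and nothing clashes. There are no superimposed molecules to pull apart. Tripling would only give me maps in which two-thirds of the terms were calculated. My work is the ordinary sequence.

1. I will read the processing statistics, confirm the space group and check for twinning. I will keep the existing free-R set, or create one if there is none.

2. I will superpose chain A on B and C as a guide to the missing parts, accepting its conformation only where their own density agrees.

3. I will build the loops and side chains into the weighted and difference maps. Any loop with no interpretable density will stay unmodelled.

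4. I will refine between building rounds, using local noncrystallographic symmetry restraints where they help and allowing real differences at crystal contacts. R-free will tell me whether the changes are improving the model.

5. I will add waters with sensible hydrogen bonds, and alternate side-chain conformations where the density calls for them.

6. I will validate geometry, rotamers and contacts, inspect the remaining difference peaks, and run a final refinement.

I will finish B and C in the measured cell and deposit that model.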